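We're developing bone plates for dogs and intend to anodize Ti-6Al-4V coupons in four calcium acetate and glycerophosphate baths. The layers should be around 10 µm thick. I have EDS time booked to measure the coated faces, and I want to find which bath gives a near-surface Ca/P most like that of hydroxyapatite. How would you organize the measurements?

Measure a polished cross-section from every bath before you reject any of them. On grade 4 titanium anodized in orange-juice electrolytes, the coated face can read several tenths higher in Ca/P than a section does, enough to make a mostly hydroxyapatite coating look like a poor match to 1.67. That hasn't been established for your alloy and baths, so check for it as you go.

1. While the coupons are intact, collect thin-film X-ray diffraction patterns and spectra from several areas at 12 kV. Recalibrate beforehand if a flat hydroxyapatite standard reads far from 1.67.
2. Section, mount in conductive epoxy, wet grind at 220 grit, and polish with 9 µm diamond followed by 0.02 µm colloidal silica.
3. Take three line scans per layer at 12 kV, with three points per micrometer, and compute atomic Ca/P for the top 2 µm.

Report both ratios. Any bath whose two values agree within scatter can be followed face-on in future. For this selection, rank on the sections and trust diffraction on which layers contain hydroxyapatite.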